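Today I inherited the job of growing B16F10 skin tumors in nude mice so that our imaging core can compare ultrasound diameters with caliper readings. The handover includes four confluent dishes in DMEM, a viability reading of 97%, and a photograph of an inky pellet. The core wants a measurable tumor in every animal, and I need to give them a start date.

My instinct is to inject tomorrow, but that inky pellet and those packed dishes suggest overgrown cells that establish tumors poorly. The 97% tells me only that they are alive. I actually want a gray or white pellet, so I will thaw new cells and schedule the start after three to five passages, each kept under 80% confluence. If they blacken, I will replace them. The evidence for color is narrow and comes from C57BL/6 mice, so I will also track pellet shade against tumor diameter in our nudes.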